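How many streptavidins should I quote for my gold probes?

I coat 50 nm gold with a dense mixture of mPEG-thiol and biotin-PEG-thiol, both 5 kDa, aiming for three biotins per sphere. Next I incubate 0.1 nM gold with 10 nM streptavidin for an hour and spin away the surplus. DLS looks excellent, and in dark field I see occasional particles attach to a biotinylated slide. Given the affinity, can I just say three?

Swap your mPEG for 3 kDa while leaving the biotin linker at 5 kDa, then compare how the two versions stick. At present the surrounding chains are tall enough to cover the biotin, and your true average could be far below one.

Affinity tells you where binding ends up, but you stop after an hour. Inside such a coat, the on-rate may be just 10²–10³ M⁻¹s⁻¹, at least ten thousand times below the solution value. At 10 nM, 1 − exp(−kCt) comes to a few percent or less. DLS can look excellent either way.

Try 10 nM, 100 nM, 1 µM and 10 µM protein, always adding the gold gradually with stirring. After washing, count initial attachments at matched gold concentrations and deduct a blocked-slide control. Once the short-background rate stops rising, and provided it is well under the diffusion-limited rate, divide your original batch's rate by it and multiply by three. Quote that as an approximate ceiling, since it assumes linear capture and three fillable sites.

If you cannot change PEG, begin with micromolar streptavidin.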